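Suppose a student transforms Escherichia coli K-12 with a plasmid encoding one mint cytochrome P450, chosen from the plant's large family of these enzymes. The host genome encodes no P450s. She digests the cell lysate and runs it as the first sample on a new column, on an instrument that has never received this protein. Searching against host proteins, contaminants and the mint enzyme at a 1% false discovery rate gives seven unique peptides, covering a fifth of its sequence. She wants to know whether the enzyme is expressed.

Apply the usual two-peptide rule and call it expressed. The rule follows from how identifications arise. Digestion produces peptides, the instrument samples only some, and the search occasionally mismatches a spectrum. Partial coverage is therefore normal, while several independent errors rarely land on one protein. That reasoning can fail in samples containing many close relatives, where an absent member can still collect unique peptides, and coverage and abundance must be compared across samples. Here the host contributes no relatives, and no earlier injection could supply the protein. Seven peptides are sufficient.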